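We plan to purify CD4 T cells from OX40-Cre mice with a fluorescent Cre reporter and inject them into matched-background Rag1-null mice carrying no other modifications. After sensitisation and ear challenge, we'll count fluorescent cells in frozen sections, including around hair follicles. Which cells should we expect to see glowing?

Rejection of reporter-bearing cells is the usual fear, but these hosts have no adaptive immunity of their own.

Identifying cells by a single label can fail when neighbours share it, as when retinal support cells express a neuronal marker and pass for axons. OX40-Cre has that problem in intact mice: it recombines extensively in epidermis and hair follicles, so floxed animals are knockouts in keratinocytes too.

However, that requires skin cells to carry both Cre and its target, and your hosts' cells carry neither. Transfer into Cre-negative hosts already confines the label. Expect fluorescence in donor T cells that have expressed Cre, and in their descendants. Count them as planned, including those within follicles.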